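The longer a measurement waits, the more it reflects what leaves as well as what enters. Fly cells fed fluorescent dextran start expelling it within minutes. Latrunculin A inhibits both uptake and expulsion, so a defect obvious after a one-minute feed disappears with longer ones. Groups that lose label at different rates cannot be fairly compared late.

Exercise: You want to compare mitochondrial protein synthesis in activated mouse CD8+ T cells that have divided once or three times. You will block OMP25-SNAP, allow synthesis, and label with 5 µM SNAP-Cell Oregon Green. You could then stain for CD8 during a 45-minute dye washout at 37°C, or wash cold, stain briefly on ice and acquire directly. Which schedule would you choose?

Solution: The first schedule leaves time for the measured pool to shrink, possibly unequally. Synthesis matches dextran entry, and autophagy matches expulsion. Whichever generation contains more rapidly clearing cells will have its synthesis underestimated more, despite identical timing. Unlike the dextran case, the avoidable delay comes after the pulse.

Choose the second schedule. Nearly all these T cells label, but autophagy dims a subset within 30 minutes to two hours at 37°C, disguising fast turnover as weak synthesis. Wash two or three times cold, acquire promptly, and confirm that signal clearly exceeds tag-negative and freshly blocked controls. Use warm incubation only as a separate degradation chase, comparing 20 nM bafilomycin A with vehicle at 30, 60 and 120 minutes.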